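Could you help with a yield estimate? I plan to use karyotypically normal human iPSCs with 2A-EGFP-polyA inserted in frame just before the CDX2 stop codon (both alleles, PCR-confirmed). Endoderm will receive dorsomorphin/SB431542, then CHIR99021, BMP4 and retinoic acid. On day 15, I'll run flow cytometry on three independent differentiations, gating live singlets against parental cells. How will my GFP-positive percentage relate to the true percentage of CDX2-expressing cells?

Let's draw the locus first. The native CDX2 promoter and enhancers drive one transcript, and the 2A gives us roughly one EGFP for each CDX2 translated. With both alleles tagged, no cell can make CDX2 from an unreported copy. So where could green and CDX2 come apart?

We might worry that the insert changes regulation, since the added polyA cuts off the native 3′ UTR. That could alter transcript stability, but it would affect CDX2 and GFP together. To distort our percentage, it would have to leave many expressing cells too dim to clear the parental gate. CDX2 is generally well expressed in intestinal progenitors, so we should lose mainly the weakest cells and those just switching on.

Now let's draw the timeline. EGFP matures in roughly an hour but has a half-life of about a day, so a cell that shuts CDX2 off can stay green for a few days. For a serious overcount, we'd need a large wave of cells switching off shortly before day 15. Dorsomorphin/SB431542 restrains CDX2 early, and any GFP from that period has many days to decay and dilute. Afterwards, sustained CHIR and BMP4 favour keeping CDX2 on in cells that adopt it. This recipe can also produce lung and other foregut cells, but those should simply be negative for both.

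So we should expect the GFP-positive percentage to closely match the true CDX2-expressing percentage among live singlets, with small discrepancies at the dim boundary and no correction factor needed. For yield, we multiply that fraction by the viable cell count from each differentiation.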